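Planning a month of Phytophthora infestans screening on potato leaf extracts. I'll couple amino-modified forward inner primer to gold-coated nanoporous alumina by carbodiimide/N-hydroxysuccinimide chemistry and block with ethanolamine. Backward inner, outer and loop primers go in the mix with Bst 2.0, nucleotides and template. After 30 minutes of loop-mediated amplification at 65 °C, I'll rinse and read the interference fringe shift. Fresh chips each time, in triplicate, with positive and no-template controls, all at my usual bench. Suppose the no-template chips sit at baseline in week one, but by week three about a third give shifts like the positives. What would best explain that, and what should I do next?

Let's work backwards from blanks that start clean and later look fully positive. We tether only the forward inner primer, so strands made from the backward inner primer can be displaced into solution. Rinsing then spreads amplifiable product around the bench where we assemble the next reactions. Even a tiny droplet can carry many templates, and week-one controls cannot reveal a buildup that hasn't happened yet. Fresh chips offer no protection.

Could we instead have primer artefacts or ageing chip chemistry? Primer artefacts should have appeared from the start, while deterioration would more likely cause broad drift than full-sized shifts in a third of blanks. Sporadic seeding followed by amplification fits much better.

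Our best explanation is therefore amplicon carryover. We should pause screening and treat positives since the last reliably clean runs as unconfirmed. We then run blanks with fresh reagents and pipettes in a clean room, alongside usual-bench blanks and bench swabs. We discard opened reagents, clean with bleach, and permanently separate setup from rinsing and reading, with one-way movement. Adding dUTP and heat-labile uracil-DNA glycosylase helps against future carryover, but won't destroy existing thymine-containing product. Once blanks stay clean, we retest from uncontaminated material. Ideally, we separate the areas from day one.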